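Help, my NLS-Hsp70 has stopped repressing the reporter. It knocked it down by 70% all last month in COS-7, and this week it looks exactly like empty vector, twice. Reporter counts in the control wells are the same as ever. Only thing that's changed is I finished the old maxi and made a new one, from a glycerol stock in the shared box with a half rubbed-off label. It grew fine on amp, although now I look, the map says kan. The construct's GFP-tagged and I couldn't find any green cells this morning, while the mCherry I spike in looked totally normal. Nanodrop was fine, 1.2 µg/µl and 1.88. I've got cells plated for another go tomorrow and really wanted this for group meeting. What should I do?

You've almost certainly prepped the wrong plasmid: a kan construct shouldn't grow on amp, and GFP is missing despite normal transfection. Don't use this maxi tomorrow.

1. Today, rinse the old maxi tube with 10 µl TE, transform 2 µl and plate on 50 µg/ml kanamycin. Failing that, use an earlier miniprep or the original source.
2. Pick colonies tomorrow, then make transfection-grade minipreps the next day. Digest to check, and send for whole-plasmid sequencing.
3. Split your cells for that day, unless someone has a verified aliquot for tomorrow. Look for green nuclei before assaying.

That gives you data in about four days. If group meeting comes sooner, show last month's results, which these two runs don't undermine. Make your own labelled glycerol stock from the verified clone.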